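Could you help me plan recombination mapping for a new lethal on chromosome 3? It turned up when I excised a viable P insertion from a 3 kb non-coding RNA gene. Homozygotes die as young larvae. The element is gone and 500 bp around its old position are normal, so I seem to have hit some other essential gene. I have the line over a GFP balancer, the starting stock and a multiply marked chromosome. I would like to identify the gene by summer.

Your RNA gene has not been excluded, and mapping could spend months leading you back to it. Excision chromosomes that look perfect locally can harbor an indel of several bases a kilobase or two away. Few cases are known, so I cannot give you odds, but checking is quick.

First, prepare DNA from GFP-negative embryos, the starting stock and your background strain. Tile the full transcript and promoter with overlapping PCRs, going at least 2 kb in both directions from the insertion.

Next, sequence all the products, however normal their sizes. Look for anything present only in the lethal line and verify it in a second amplification. Keep even a tiny change, because an RNA can be disabled without any drop in its abundance.

Meanwhile, cross to a deficiency spanning the locus, any independent alleles and mutants in neighboring genes. If the deficiency complements, start your mapping. If the deficiency and alleles fail to complement, test rescue with an RNA gene transgene, and sequence farther out if nothing has appeared. Rescue would identify the gene without proving a particular indel responsible.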